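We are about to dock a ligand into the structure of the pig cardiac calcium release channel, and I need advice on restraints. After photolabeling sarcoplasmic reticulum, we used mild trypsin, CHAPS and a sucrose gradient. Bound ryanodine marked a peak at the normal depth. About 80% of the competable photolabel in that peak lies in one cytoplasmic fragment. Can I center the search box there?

Hold off until you know what that 80% is a share of. Ryanodine tracks only the pieces it binds, and a cleaved channel can sediment almost normally after releasing a heavily labeled domain. The evidence for this is narrow, but a box that excludes such a domain could miss the pocket.

Run parallel gradients of intact channel and of digests labeled with and without competitor. Image label and protein in every fraction and the pellet. Most importantly, identify all competable bands by mass spectrometry, including those traveling with the calcium pump near the top.

Sum each channel fragment's competable signal across fractions, adjusted for loading. If released regions hold a fraction f, your fragment's real share is 80% × (1 − f), or 40% if half was released. Verify recovery against intact channel, and look for additional labeled bands in an unfractionated digest of purified channel, bearing in mind that purification may change the pattern.

Then display every labeled region on the structure and draw your box, since distant segments may meet at one pocket. Do not treat labeling strength as affinity when weighting restraints.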